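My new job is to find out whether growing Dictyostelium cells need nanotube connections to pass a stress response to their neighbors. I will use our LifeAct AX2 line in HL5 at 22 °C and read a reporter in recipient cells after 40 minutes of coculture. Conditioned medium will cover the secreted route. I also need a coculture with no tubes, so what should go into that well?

I must avoid latrunculin B: at 10 µM it reversibly makes tubes over ten times more frequent in these amoebae. Cytochalasin D at 50 µM leaves none detectable. I'll count live in brightfield, comparing vehicle, each drug and both at equal DMSO. The combination matters most, since untreated tubes are so scarce. Health at that dose is uncertain, so I'll check shape and crawling after washout. If both cytochalasin wells lack tubes and the cells recover, that is my control. If not, I'll change the dose or drug.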